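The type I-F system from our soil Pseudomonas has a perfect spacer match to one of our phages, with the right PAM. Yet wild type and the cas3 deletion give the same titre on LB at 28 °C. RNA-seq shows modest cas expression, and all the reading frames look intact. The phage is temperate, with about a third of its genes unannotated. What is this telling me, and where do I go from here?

My best bet is a phage anti-CRISPR, since these are common in temperate Pseudomonas phages. Your system could also be too weakly expressed, as partial interference may leave titres unchanged.

To distinguish them, electroporate wild type and the cas3 deletion with a plasmid carrying the protospacer and PAM, alongside empty vector. A roughly hundredfold or greater drop specific to wild type means the system works. In that case, look for small genes beside an aca-like helix-turn-helix gene, express each, and see which rescues the target plasmid. Confirm by deleting it from the phage. Resequence the protospacer in your current stock too, in case it has escaped.

A smaller, reproducible drop that disappears with a seed escape mutation means weak activity. If targeting is weak or absent, try dense cultures, since quorum sensing can boost expression, or supply the cas genes and crRNA from an inducible plasmid. Should that fail, check resident prophages for anti-CRISPRs.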